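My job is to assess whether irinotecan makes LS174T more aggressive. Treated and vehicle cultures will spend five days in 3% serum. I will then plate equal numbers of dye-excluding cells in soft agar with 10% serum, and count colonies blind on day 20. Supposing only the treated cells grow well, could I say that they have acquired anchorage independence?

The obvious concern is that drug killing will leave unequal starting numbers, but I am plating by viable count.

What I have not examined is the state in which my reference cells arrive. Earlier feeding can govern behaviour well into a standard assay. Visceral fat from fasted rats, for instance, fails to show a normal response to angiotensin II in culture, probably because a signalling protein is scarce. My vehicle flask is like that fasted donor, and I could mistake its poor showing for the line's nature.

Five days in 3% serum almost eliminates colony formation by otherwise competent LS174T, for reasons unknown, and agar with 10% does not rescue it. So I could not claim acquisition, since irinotecan might preserve or restore what was there. I will add vehicle and drug cultures in 10% from seeding, keep the 3% pair, and compare colonies per viable cell within each pair. Only an increase in both would support a broader gain in anchorage-independent growth.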